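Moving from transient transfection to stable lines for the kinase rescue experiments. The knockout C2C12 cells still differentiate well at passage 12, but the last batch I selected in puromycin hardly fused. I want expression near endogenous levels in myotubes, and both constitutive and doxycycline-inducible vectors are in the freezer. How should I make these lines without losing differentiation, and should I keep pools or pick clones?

I'd make doxycycline-inducible lentiviral pools. You can tune expression to endogenous levels and keep the kinase off during expansion, when it might affect growth or differentiation. C2C12 clones vary so much in fusion that clonal differences could pass for rescue.

Your last batch most likely got too dense during selection or grew back from too few survivors. Both cost you fusion competence. If it expressed the kinase constitutively, that could also be responsible, and an empty-vector pool selected alongside will tell you.

Start with your earliest good knockout vial, and check that it isn't already puromycin resistant from making the knockout. Transduce a few hundred thousand cells at about 30% confluence with 8 micrograms/ml polybrene, aiming for 30 to 50% infection. After 48 hours, split into the lowest puromycin dose that kills untransduced cells in three to four days, usually 1 to 3 micrograms/ml. Keep them below 60 to 70% confluence throughout, including local dense patches. Freeze plenty of vials immediately, and use each for only about five passages. If Cas9 and the guide are still expressed, the cDNA needs to be guide resistant.

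Differentiate near confluence in 2% horse serum without puromycin, using a serum lot you know works. Titrate doxycycline from about 10 to 1,000 ng/ml, refreshing it every one to two days, and blot beside parental myotubes with an antibody against the kinase itself. Induce from day two or three for myotube function, or before the medium switch if the phenotype arises earlier. Make two independent pools per construct, include empty vector with doxycycline and ideally a kinase-dead rescue, and compare fusion index by myosin heavy chain staining.

If induction fades in myotubes, the constitutive vector is a good fallback, preferably with a modest promoter such as PGK. For patchy expression, sort a low-expressing population if you have a fluorescent marker. I'd pick clones only as a last resort, carrying at least three that fuse well.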